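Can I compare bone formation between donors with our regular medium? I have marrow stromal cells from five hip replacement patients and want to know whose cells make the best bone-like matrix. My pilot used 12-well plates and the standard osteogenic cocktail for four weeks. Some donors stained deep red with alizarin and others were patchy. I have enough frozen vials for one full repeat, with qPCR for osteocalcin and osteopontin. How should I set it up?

**Best answer:** If your cocktail contains the customary 10 mM β-glycerophosphate, replace it with 3 mM sodium phosphate. Release from β-glycerophosphate depends largely on alkaline phosphatase, which varies widely between people. It speeds up as cells differentiate, and free phosphate drops at each feed. Your donors therefore get different doses of something that itself changes osteocalcin and osteopontin expression.

1. Combine 0.3 M dibasic and 0.3 M monobasic sodium phosphate, about four parts to one, to reach pH 7.4. Filter-sterilize the stock.
2. Dilute it 1:100 in low-glucose DMEM with 10% serum, for about 4 mM total phosphate. Leave out β-glycerophosphate entirely.
3. Add 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. These amounts work, although they may not be optimal.
4. Induce confluent cells on gelatin-coated plates. Make medium weekly and feed twice a week for 28 days.
5. For qPCR, also grow induced wells from each donor without added phosphate.
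6. Wash and fix the mineral wells using Tris-buffered saline, since PBS would contaminate the assay. Scrape into 1 M HCl, extract for 48 hours at 37 °C, and centrifuge.
7. Measure calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both amounts and the molar calcium-to-phosphate ratio.

Bone has a ratio of about 1.63. A value far below that suggests nonspecific precipitation, which alizarin and even infrared spectra can miss, so your reddest donor may not be your best. Protein-bound ions count toward the ratio, so identifying the mineral phase takes X-ray diffraction. Don't raise the supplement to 10 mM for stronger staining, because that degrades the mineral and suppresses collagen synthesis.

The evidence is limited and results differ between labs. Before committing all your vials, check with your own serum that phosphate stays steady in spent medium and that the ratio comes out near bone's.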